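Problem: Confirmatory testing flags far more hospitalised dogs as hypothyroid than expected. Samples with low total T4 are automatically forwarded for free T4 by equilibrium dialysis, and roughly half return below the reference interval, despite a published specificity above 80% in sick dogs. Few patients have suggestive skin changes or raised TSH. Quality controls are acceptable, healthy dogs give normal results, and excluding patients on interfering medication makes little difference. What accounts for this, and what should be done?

The likeliest explanation is non-thyroidal illness combined with selection bias. Published specificity describes sick dogs overall, whereas you forward only those with low total T4, in which the same illness can lower free T4. For illustration, if 30% of sick euthyroid dogs have low total T4 and half of those have low free T4, overall specificity can still be 85%. The proportion reading low varies between laboratories, from a few percent to over half, for unclear reasons, so ask yours for its figure in this subgroup.

- Stop automatic forwarding for inpatients, and test only on clinical suspicion, with TSH alongside.
- Retest after recovery before diagnosing, unless myxoedema coma is suspected. Allow two to four weeks after discharge, though chronic illness may need longer.
- Check the explanation by recalling about twenty flagged, untreated dogs after recovery, using the same laboratory and kit. Most should have normalised.

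Persistently low free T4 with raised TSH supports treatment. For unresolved cases, use scintigraphy or TSH stimulation, and review any dogs already started on levothyroxine.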